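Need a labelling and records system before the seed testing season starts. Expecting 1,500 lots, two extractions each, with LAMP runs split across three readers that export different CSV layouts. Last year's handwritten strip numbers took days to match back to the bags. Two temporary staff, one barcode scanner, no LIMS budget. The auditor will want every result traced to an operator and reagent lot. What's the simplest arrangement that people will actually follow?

Use preprinted barcodes and one shared Excel workbook, with the rule that IDs are always scanned.

1. Print a label set per lot: L0001 for the bag and paperwork, and L0001A and L0001B for the extracts. Test freezer-grade labels on your tubes and scanner first.
2. Barcode staff badges, readers and reagent boxes, logging each supplier lot on opening.
3. Keep four sheets. Intake links bags to lot IDs, Extractions records extract, date, operator and kit lot, Runs records run ID, date, reader, operator and mix and primer lots, and Wells links run and position to extract. Lock everything except the entry cells.
4. Keep the scanner at the loading bench, batching intake and extraction scans between runs. Scan each extract as it is loaded, fix the control positions, and mark tube one so strips can't be reversed. Repeats get a new run ID.
5. Save each CSV untouched, named by run ID, in one folder per reader. Build a Power Query import for each layout and join to Wells on run and position, flagging missing results and disagreeing extracts.
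6. Clear the flags daily and save a dated, read-only backup. Add corrections as new, initialled rows.

Before the season, have the temps put ten dummy lots through all three readers, then trace one result back to its bag, operator and reagents. Fix wherever they hesitate, and keep that trace for the auditor.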